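A score that rises with some incidental trait will favour whatever is rich in that trait. In brain imaging, smoothing confined by anatomical boundaries averages fewer image elements than ordinary smoothing of the same width. If the accuracy score punishes blur, the confined method can win merely by doing less.

Likewise, a program predicting which proteins interact can excel by nominating proteins that bind themselves. Those guesses come true far more often, so it leads the rankings while discovering hardly any new partners. Both winners can owe their place to something nobody meant to reward.

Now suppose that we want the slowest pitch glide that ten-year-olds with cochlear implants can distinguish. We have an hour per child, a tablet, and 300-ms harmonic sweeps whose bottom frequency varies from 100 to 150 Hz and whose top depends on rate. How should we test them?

If you ask "up or down?", your score is the answer "up", and your equivalent of light smoothing or easy guesses is high pitch. People call high sounds "up", however you randomise the base. Steep sweeps reach highest, so you would record failures on the very falls that should be easiest.

The analysts can rescore afterwards, but our bias enters as the child decides, so we must match within the trial. Play three sweeps over exactly one range, with either the second or third reversed, and ask for the odd one. Include rates up to 11 octaves/s, since these children average about 2.5. Let the fitted curves plateau well short of perfect, and read threshold low, at d′ = 0.77.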